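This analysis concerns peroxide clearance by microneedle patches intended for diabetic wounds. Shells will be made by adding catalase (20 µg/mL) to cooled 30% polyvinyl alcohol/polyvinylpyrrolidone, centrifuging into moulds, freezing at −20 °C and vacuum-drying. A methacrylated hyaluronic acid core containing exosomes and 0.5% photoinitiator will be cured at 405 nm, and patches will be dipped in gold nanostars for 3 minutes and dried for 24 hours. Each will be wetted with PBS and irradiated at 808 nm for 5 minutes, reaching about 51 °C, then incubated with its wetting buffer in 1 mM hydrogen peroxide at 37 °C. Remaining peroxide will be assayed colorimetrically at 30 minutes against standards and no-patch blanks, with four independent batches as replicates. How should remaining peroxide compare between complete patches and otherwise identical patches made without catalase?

Catalase assays normally use fresh, freely dissolved enzyme, whereas yours must survive processing and meet peroxide in or around a polymer. Some activity will be lost, but PVA/PVP should protect it during freezing and drying, 405 nm curing is fairly mild, and five minutes reaching 51 °C should cause only partial inactivation.

The margin is also generous. Assuming roughly 50 µL of shell solution, each patch holds 1 µg of catalase. Fully active in 1 mL, that would halve peroxide in roughly 20 to 60 seconds. Even 10% of that activity would remove most of it within 30 minutes, so losses would need to approach 99% to obscure the difference.

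The nanostar dip could leach enzyme from the shell, but near-total extraction from concentrated, dried polymer in three minutes is unlikely if the needles remain intact. Enzyme released during wetting is retained because you transfer that buffer, and peroxide diffuses readily into hydrated needles.

You should see substantially less peroxide with complete patches, probably a small fraction of the starting 1 mM at millilitre scale. Catalase-free patches should stay much closer to the no-patch blanks, with perhaps modest loss from the gold and matrix.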